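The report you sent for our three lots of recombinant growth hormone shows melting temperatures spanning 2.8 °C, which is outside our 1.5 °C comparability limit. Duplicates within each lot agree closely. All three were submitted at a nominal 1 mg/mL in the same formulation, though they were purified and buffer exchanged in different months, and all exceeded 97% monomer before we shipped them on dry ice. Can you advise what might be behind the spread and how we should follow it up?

My best bet is a small difference in the final buffer, since the lots were exchanged months apart. Growth hormone's melting temperature is sensitive to pH, and incomplete exchange can leave different amounts of salt, excipient or zinc, which it binds. Carbon dioxide from dry ice can also enter tubes and acidify weakly buffered samples on thawing. The close duplicates argue against random measurement error, but do not yet show that the protein itself differs.

Next I would consider concentration errors or freezing damage. Aggregation during heating can make the apparent melting temperature depend on concentration, and your monomer figures predate shipping. The third possibility is oxidation, deamidation or clipping, all of which size exclusion can miss. That becomes more likely if the oldest lot melts lowest.

Start by measuring pH, conductivity, A280 and monomer content on the shipped material and your retained aliquots. A difference confined to the shipped samples points to transit. The most decisive test is then to dialyse about 1 mg of each lot overnight at 4 °C, in separate cassettes in the same litre of fresh formulation buffer, with one change. Match the concentrations to within 5% and have them rerun in triplicate in one session, alongside undialysed samples and your reference standard. Send them chilled, with about 50 mL of the final dialysate for blanks and dilutions. If the formulation contains polysorbate or poloxamer, check its level separately, because dialysis will not reliably equalise it.

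If the lots converge, tighten the pH and conductivity limits on your buffer exchange, or correct the concentration or shipping step if that was responsible. If the spread persists, melt each lot with and without 1 mM EDTA at matched pH. Stray metal from reagents or equipment can survive dialysis and stabilise the fold, so the highest melting lot could be the odd one out. If EDTA closes the gap, identify the metal by ICP-MS. Otherwise, use intact mass, ion exchange and peptide mapping, including disulfides, to look for modification. A modified lot would warrant a potency assay. Keep the original result on record, and agree the retest criteria before the rerun.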